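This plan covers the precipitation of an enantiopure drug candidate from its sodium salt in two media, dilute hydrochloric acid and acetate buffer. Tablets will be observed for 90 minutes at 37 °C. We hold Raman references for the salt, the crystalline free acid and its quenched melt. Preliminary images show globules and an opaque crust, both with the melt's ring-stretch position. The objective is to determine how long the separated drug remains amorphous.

Reading the lifetime from that band could credit the drug with 90 amorphous minutes when it had crystallized early. An unreferenced polymorph may share the band position and preserve the globules' shape. This is known to be possible, although its frequency is not established.

Our endpoint will therefore be the first detection of order in the free acid at each location. In three runs per medium, we will examine wet tablet surface, crust and turbid liquid immediately at 2, 5, 10, 20, 45 and 90 minutes. We will log pH to recognize redissolution.

Each field will undergo second harmonic imaging at several polarizations. A signal will count only if it is narrow, lies at half the excitation wavelength and maps to free acid rather than salt in stimulated Raman images. We will note whether it arises inside or outside globules.

An amorphous assignment will require both absent signal and agreement with the melt across the spectrum, including C–H stretches. Suspected polymorphs will go to powder diffraction, with any drying recorded. Runs will be reported individually because their forms may differ.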